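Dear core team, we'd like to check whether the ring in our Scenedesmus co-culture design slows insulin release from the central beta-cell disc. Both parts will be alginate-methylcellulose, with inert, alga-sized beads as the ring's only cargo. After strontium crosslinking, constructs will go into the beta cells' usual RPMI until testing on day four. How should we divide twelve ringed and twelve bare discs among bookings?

Your sequence resembles one that can fail slowly, in which cells leave a crosslinker directly for a medium meant for a different organism. Printed Scenedesmus can die over days after going from strontium into RPMI-based medium. We don't know why, but five minutes in algal medium beforehand prevents it.

That problem requires living algae, and your rings carry only beads. The only cells present are returning to their own medium, so an algal soak has nothing to rescue.

Book three sessions, each with an independent cell preparation, and print four ringed and four bare discs per session in alternating order. Compare release within each session. We'll crosslink for ten minutes, remove the bath and add your RPMI directly.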